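**Does expressing a construct put it where you need it?** One fluorescent NADPH sensor works when purified, yet fails to accumulate in mitochondria despite a suitable targeting peptide. Shortening the linker between its halves allows delivery, though nobody knows why. Production and arrival have to be established separately.

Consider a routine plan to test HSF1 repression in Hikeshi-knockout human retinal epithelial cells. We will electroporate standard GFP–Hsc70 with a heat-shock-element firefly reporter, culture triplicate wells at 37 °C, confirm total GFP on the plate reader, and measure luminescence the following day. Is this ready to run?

Like the sensor, Hsc70 can be functional yet fail to arrive, and total GFP won't reveal that. Here the obstacle is known and calls for a different repair: Hikeshi normally brings it to nuclear HSF1. In HeLa cells lacking this carrier, surplus untargeted Hsc70 drives luminescence up, possibly by keeping cytoplasmic luciferase active longer. Retinal cells may differ, but suspect that repression will be hidden, and amend the plan.

1. Add a classical nuclear localisation signal to bypass Hikeshi.
2. Titrate nuclear, untargeted and export-tagged versions, imaging each against a DNA stain.
3. Express luciferase constitutively, with and without chaperone. Compare the fraction of light retained after two hours in 25 μg/ml cycloheximide, which stabilisation should increase.
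4. Report repression only when reporter light and endogenous HSF1 targets, such as DNAJB1, both decline.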